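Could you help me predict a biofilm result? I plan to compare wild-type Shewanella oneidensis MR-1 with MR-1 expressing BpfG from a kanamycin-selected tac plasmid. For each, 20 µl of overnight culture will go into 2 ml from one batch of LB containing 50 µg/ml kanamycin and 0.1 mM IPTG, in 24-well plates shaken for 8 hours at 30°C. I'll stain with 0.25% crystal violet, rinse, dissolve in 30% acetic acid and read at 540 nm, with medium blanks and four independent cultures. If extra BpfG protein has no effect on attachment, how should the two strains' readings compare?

Suppose the experiment ends with the BpfG strain staining far more strongly in all four cultures, with clean blanks, even though BpfG does nothing to attachment. Working backwards, the absorbance reflects retained dye, the dye reflects attached biomass, and that biomass depends on growth during the eight hours. Both strains receive the same LB containing 50 µg/ml kanamycin, but only one carries the resistance plasmid.

Wild-type MR-1 is sensitive to kanamycin, which is why this concentration works for selection. Its 1:100 inoculum will be arrested or killed while the plasmid strain grows and attaches. Medium blanks cannot reveal this, and independent cultures will simply reproduce it. With the plan as written, this failure is close to certain.

Plasmid carriage and induced expression could also alter growth or attachment regardless of the protein made. At 0.1 mM IPTG, that burden is likely to be modest, and it would have to almost abolish the plasmid strain's biofilm to offset the loss of wild-type growth. It becomes relevant only once both strains can grow.

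The wild type should therefore read near the blank, with visibly clear wells, and the BpfG strain should read much higher, falsely suggesting that BpfG promotes attachment. The appropriate comparator is MR-1 carrying the empty tac vector, grown in the same kanamycin and IPTG, with matched starting densities and OD600 measured before staining. If extra BpfG has no effect on attachment and growth is comparable, those two strains should give similar readings.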